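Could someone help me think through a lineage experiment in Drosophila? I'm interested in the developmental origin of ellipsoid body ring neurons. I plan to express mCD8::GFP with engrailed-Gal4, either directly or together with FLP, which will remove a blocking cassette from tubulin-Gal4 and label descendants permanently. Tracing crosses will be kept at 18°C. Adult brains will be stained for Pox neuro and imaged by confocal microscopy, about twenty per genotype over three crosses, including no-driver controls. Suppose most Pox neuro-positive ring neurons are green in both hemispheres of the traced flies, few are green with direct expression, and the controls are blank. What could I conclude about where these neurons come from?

Your two labelling methods report different things. Direct expression shows cells in which engrailed-Gal4 is active in the adult, or was recently enough for GFP to persist. In the tracing cross, FLP makes a heritable change, so a cell stays green if the driver was ever sufficiently active in it or an ancestor. The blank controls show that spontaneous excision and reporter leak are not producing the label.

The interpretation does rely on the driver representing the native gene. To mislead you, it would have to be active in this particular lineage when engrailed itself was not, and strongly enough to flip most of the cells on both sides in fly after fly. Occasional stray activity would give patchy, variable clones, particularly at 18°C, where Gal4 is less active. A consistent ectopic domain is conceivable, but the standard engrailed-Gal4 is an insertion at the engrailed locus that follows its pattern well, and native engrailed is expressed in defined parts of the embryonic head neuroectoderm and their neuroblasts. There is no particular reason here to suspect the driver, and modest differences in its timing would not alter a permanent record of past expression.

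The scarcity of direct labelling then tells you that most of this activity happened earlier in development. Expression in progenitors is the natural explanation for labelling most of a related group, although the method does not date the event, and transient expression in young neurons would also be recorded. The unlabelled minority need not have a separate origin, because excision is rarely complete.

You can conclude that most Pox neuro-positive ring neurons come from lineages that expressed engrailed during development, as reported by the driver, and that most no longer express it detectably in the adult.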